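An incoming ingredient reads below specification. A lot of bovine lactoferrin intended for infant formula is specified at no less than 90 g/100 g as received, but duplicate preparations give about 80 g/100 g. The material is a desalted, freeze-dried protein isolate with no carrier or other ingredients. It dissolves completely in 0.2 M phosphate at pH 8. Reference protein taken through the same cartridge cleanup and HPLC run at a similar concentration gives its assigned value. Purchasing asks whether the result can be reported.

In fortified foods, a low reading can arise because lactoferrin stays associated with the food or because metals such as calcium impede its binding to heparin. When spikes reveal such losses, pH 6.0 phosphate containing urea, NaCl, EDTA and Tween 20 may help. Findings are not uniform across laboratories, so check recovery in the finished formula when it is made.

The present sample is a desalted isolate that dissolves fully and contains no carrier. It leaves no residue to extract again and brings no appreciable mineral load. The reference also shows that the cartridge works in this buffer. Keep the plain phosphate and complete the routine procedure.

1. Check the recorded mass and dilutions. A nearly pure protein needs substantial dilution to stay within the cartridge capacity and calibration range.
2. Confirm that a measured volume was loaded onto heparin, washed and eluted with buffer containing 1 M NaCl.
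3. Review the separation, which should use a wide-pore C4 column and water and acetonitrile with 0.1% trifluoroacetic acid in each. Inspect the integration at 280 nm.
4. Make sure that the sample falls within the 10–250 µg/mL standards and that r² reaches 0.995.
5. Recalculate mg/100 g as C × V × D / (10 × m). Use the eluate's concentration in µg/mL for C, its volume in mL for V, and the grams of powder for m. D is total solution volume divided by volume loaded, multiplied by any intermediate dilution. Divide the answer by 1,000 for g/100 g.
6. If these checks hold, report about 80 g of heparin-binding lactoferrin per 100 g and handle the lot as out of specification.

The assay does not say whether the balance is moisture, other protein or denatured lactoferrin. Take that question to the supplier, as nothing here calls for a different extraction buffer.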